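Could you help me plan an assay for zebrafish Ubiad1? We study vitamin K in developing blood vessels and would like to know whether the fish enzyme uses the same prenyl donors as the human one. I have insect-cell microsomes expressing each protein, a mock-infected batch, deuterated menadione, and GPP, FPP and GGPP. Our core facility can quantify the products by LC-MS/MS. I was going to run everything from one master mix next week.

Each product peak arises when the enzyme transfers a donor's prenyl chain to the vitamin K ring, and its size reflects the buffer as well as the protein. For human UBIAD1 in microsomes, extra magnesium raises the GPP and FPP products up to 30 mM, but the GGPP product, MK-4, is greatest without any. The family's traditional magnesium supplement could therefore distort your species comparison.

1. Build the experiment around separate titrations. Give every enzyme and donor pairing 0, 0.1, 1, 10 and 30 mM added MgCl₂. Reports conflict even for the human protein, whose behavior depends on preparation, so let the fish enzyme show you its own pattern.

2. Begin with 100 mM Tris-HCl at pH 8.5 and 1 mM DTT, which the human microsomal reaction requires. Per 1 mL, use 5 µg microsomal protein and 100 nM each of labelled menadione and donor. Incubate for three hours at 37 °C, also trying a cooler temperature for the fish protein. Quench in ethanol, spike with internal standard and extract into hexane for the facility.

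3. Express any GGPP inhibition as 1 − (rate with added Mg²⁺ / rate without), including the lowest additions. Retain magnesium only for pairings that benefit.

4. Scan pH from about 6.5 to 9 with suitable buffers. Human microsomes favor 8.5–9.0, but that may not transfer.

5. Confirm that mock membranes and tubes lacking DTT make little product. FPP stimulation alongside GGPP inhibition argues against a damaged enzyme. Membranes retain some magnesium, so testing metal independence takes chelation and add-back.

6. Compare the species under identical conditions and again at each donor's best conditions, attaching the magnesium concentration to every conclusion.

7. For kinetics, start by bracketing the human apparent Km values, about 30 nM for menadione and an extrapolated 175 nM for GGPP. Go well above the latter, and revisit magnesium and pH at much higher donor levels.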